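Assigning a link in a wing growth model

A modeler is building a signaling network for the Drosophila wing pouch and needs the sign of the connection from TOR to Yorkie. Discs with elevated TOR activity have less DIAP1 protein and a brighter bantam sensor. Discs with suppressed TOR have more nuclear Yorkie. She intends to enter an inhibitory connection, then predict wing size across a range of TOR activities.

The sign depends on how each signal arises. At steady state, roughly,

DIAP1 protein = transcription rate × protein made per transcript × protein lifetime.

Yorkie acts on the first factor, so less protein does not establish less Yorkie activity. Adding bantam would settle matters only if Yorkie were their sole shared influence. Both oppose apoptosis, however, and high TOR can lower both without detectably changing Yorkie output.

Similarly,

enhancer-bound Yorkie = nuclear Yorkie × fraction bound to enhancers.

TOR inhibition raises the first factor and reduces inhibitory phosphorylation, yet binding and transcription fall. Two misleading observations thus support the same inhibitory connection.

It follows that she must measure transcription itself. She should assay fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter in both conditions, validating them by Yorkie knockdown. Disagreements require chromatin immunoprecipitation with IgG, unrelated-locus and knockdown controls.

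If reporters hold under high TOR and fall under low TOR, the model should make Yorkie output require TOR, with separate repression of DIAP1 and bantam when TOR is excessive. Evidence for this arrangement is limited, so those checks should precede any size predictions.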